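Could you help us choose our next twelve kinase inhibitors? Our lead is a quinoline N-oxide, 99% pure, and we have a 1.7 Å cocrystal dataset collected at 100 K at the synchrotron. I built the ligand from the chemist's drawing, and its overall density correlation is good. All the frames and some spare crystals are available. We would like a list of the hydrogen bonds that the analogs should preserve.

First establish which molecule makes those contacts. A quinoline N-oxide's oxygen can migrate to carbon, apparently during collection, however pure the stock. The likeliest product, the 2-quinolone, has its oxygen about 2.6 Å away and a nitrogen that donates a hydrogen bond. Good overall correlation can hide this. Evidence is sparse and the frequency unknown, so let your map decide.

1. Remove the ligand and pocket waters, and calculate a simulated-annealing omit map.
2. Orient the ring by its fused outline and substituents, excluding a flipped pose.
3. Locate the oxygen density. This matters most. After N-oxide refinement, a negative peak on oxygen plus a positive peak 1.2–1.4 Å from a neighboring carbon suggests migration. A negative peak alone suggests loss.
4. If migration looks plausible, refine both isomers identically with separate restraints, using about 1.30 Å for N–O and 1.24 Å for the lactam C=O. Compare local difference peaks, oxygen B-factors against the ring, and hydrogen-bond partners. R-free is too insensitive to choose. Build a mixture only if both sites have density.
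5. If completeness permits, compare maps from early and late frames. Growth with dose implicates X-rays, while no change leaves rapid or earlier conversion possible. Chromatography of your unexposed crystals can help, but intact mass cannot separate isomers.
6. Deposit the supported species under its own chemical definition, reporting both what you added and what you modeled. Keep the N-oxide if the oxygen is on nitrogen. If the map is ambiguous, keep it and say so.

Then draw up your contact list. If the oxygen has moved, do not use its contacts, or those of the new N–H, to explain your lead's potency or rank the twelve analogs.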